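Anyone mapping a bacteriophage genome might assume that its end has been found when sequencing reads stop sharply just where coverage drops. With Ion Torrent libraries, both landmarks can fall inside the true end. The reason is unknown, but sequence missing from the library displaces them together.

Likewise, several fluorescent proteins may all seem to travel slowly through a starved cell. If all must first be freed from the same tether, sluggish release could explain every delay. Observations with a common point of failure are worth little more than one.

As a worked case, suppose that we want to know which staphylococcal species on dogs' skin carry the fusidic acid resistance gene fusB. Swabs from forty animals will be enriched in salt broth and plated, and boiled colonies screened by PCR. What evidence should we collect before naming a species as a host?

A band and its Sanger sequence derive from one reaction, as the two landmarks derive from one library. Fresh subcultures, like additional proteins, still go through the same assay. A little template from a neighbour in the broth could therefore create a false host record.

Restreaking plus amplicon sequencing does not confirm carriage, since template thousands of times scarcer than a carrier's can be detected five passages later. We should quantify fusB against single-copy tuf by replicate qPCR, correcting for efficiency and normalising to a verified carrier. As guides, ratios near 1 support carriage, and those around 0.001 or lower indicate traces. For each proposed host, we should then find the gene in a representative genome, at chromosomal depth or above.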